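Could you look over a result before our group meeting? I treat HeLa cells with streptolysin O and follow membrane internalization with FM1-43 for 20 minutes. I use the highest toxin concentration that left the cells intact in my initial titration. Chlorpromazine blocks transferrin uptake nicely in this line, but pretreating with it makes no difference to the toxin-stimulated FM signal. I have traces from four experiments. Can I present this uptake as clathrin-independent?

Traces like yours can arise in two ways. The uptake may not need clathrin, or drug and toxin together may injure cells that tolerate each separately. Dye leakage or repair-associated uptake could then replace the signal that the drug removed. Neither your titration nor your transferrin test examined the pair. Evidence for this interaction is limited, so check it in your line.

1. Run vehicle, chlorpromazine, toxin and both at your present dose and several lower ones.
2. During the same 20 minutes, count propidium iodide-positive cells over total cells in every group.
3. Keep doses that stimulate uptake with under about 5% positive cells and no extra damage from the drug. If none qualifies, change inhibitors.
4. Divide each trace by its starting value, then by the matching toxin-free trace, which is chlorpromazine alone for the combination. Compare areas within each experiment.
5. Repeat with dynasore and potassium depletion under the same controls.

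For the meeting, say only that chlorpromazine did not reduce uptake at the dose you tested.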